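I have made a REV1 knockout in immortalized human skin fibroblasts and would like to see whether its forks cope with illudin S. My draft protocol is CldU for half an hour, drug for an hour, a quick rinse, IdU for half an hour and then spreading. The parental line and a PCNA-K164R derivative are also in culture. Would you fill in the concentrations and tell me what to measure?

Replace the immediate IdU pulse with one given three hours after washout. Illudin S keeps gaining effect after removal, probably because it must be reduced before it alkylates DNA. Your draft could therefore make a defective knockout look normal.

1. Give 25 µM CldU for 30 minutes without drug, and wash.
2. Apply 50 ng/ml illudin S for one hour.
3. Wash, and leave the cells for three hours without drug or label.
4. Give 250 µM IdU for 30 minutes.
5. Rinse in cold PBS and harvest.

The colors need not touch, and neighboring tracks may belong to different forks. Measure each color separately, compare the distributions, and divide median IdU length by median CldU length for each condition.

Take all three lines through the same schedule with vehicle, expecting ratios near one. Treated parental cells may also stay there, so use shortening in PCNA-K164R to confirm that the drug worked.

The three-hour interval rests on limited evidence. Check it in your background by trying zero, one and three hours, and keep the shortest wait that clearly separates PCNA-K164R from parental cells.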